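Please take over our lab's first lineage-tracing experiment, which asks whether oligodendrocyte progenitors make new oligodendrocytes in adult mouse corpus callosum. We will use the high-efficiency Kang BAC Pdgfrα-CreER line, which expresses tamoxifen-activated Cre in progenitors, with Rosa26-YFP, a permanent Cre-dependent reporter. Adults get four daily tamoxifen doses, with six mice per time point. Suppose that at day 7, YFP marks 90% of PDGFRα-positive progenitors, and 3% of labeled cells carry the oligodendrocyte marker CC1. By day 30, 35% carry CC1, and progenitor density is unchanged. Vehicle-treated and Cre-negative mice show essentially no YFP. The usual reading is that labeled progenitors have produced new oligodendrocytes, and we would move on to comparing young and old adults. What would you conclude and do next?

The inference requires that the YFP-positive oligodendrocytes seen at day 30 were progenitors when they were labeled. Recombination was not watched directly, so the strongest rival account is that existing oligodendrocytes switched on the reporter themselves.

For that to happen, mature cells would need to express some CreER. They greatly outnumber progenitors in the corpus callosum, so even modest misexpression should have produced a large CC1-positive share at day 7. The share was 3%, which fits a few days of differentiation. Tamoxifen can linger and extend labeling, but the rival account would need mature cells to escape at peak exposure and then recombine as the drug faded. It is also established biology that Pdgfrα is shut down as these cells differentiate. Late recombination would therefore mainly label more progenitors, leaving the conclusion intact. Gradual leak without tamoxifen and background fluorescence are answered by the blank vehicle and Cre-negative mice.

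The marker could mislead instead, if progenitors acquired CC1 without changing identity or became astrocytes, which can sometimes stain with it. However, progenitors in uninjured adult white matter are known to remain overwhelmingly within the oligodendrocyte lineage, and nothing here suggests injury or a reactive state. Neither possibility plausibly explains a third of the labeled population.

A rising percentage might also reflect loss of labeled progenitors. Moving from 3% to 35% by loss alone would require about 94% of the CC1-negative labeled cells to vanish. With 90% of progenitors labeled and density unchanged, the small unlabeled minority would have had to replace almost the whole pool unnoticed. Ordinary differentiation, balanced by progenitor division, explains the same observations far more simply.

The usual reading holds with high confidence: adult progenitors produced new oligodendrocytes between days 7 and 30 while maintaining their numbers. The 35% describes the share of labeled cells that are oligodendrocytes, and the result needs no further validation experiment. The next step is the comparison of young and old adults, using the same labeling schedule, time points and controls at each age.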